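When mice lose weight just after receiving cultured human natural killer cells, a hasty reader blames contaminating T cells. Those cause later disease. The early illness probably comes from the killer cells themselves, still activated by culture cytokines despite washing.

Likewise, a glucocorticoid can seem unable to make purified rat insulin-producing cells divide, when a week of serum-free waiting has somehow removed their responsiveness. Both outcomes depend on how the cells were kept beforehand. Apply this to an exercise.

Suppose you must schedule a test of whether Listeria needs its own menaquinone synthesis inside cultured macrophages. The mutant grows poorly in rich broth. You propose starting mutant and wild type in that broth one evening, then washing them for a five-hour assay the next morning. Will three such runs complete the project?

To solve this, notice that every run repeats the same prior treatment, and so repeats whatever it leaves behind. The overnight broth matches the cytokine culture or the waiting week, but its legacy is probably reusable menaquinone. All three runs could show normal multiplication and falsely suggest that synthesis is unneeded.

Book more time, since even a visibly deficient mutant may carry several hours' worth of cofactor. Begin with a titration in defined medium around 25 ng/ml menaquinone, seeking lower yield with preserved viability. Calibrate the add-back dose separately. Only then schedule three runs, each comparing both strains after limiting and ample preculture, with and without add-back, and including later samples to catch a plateau.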